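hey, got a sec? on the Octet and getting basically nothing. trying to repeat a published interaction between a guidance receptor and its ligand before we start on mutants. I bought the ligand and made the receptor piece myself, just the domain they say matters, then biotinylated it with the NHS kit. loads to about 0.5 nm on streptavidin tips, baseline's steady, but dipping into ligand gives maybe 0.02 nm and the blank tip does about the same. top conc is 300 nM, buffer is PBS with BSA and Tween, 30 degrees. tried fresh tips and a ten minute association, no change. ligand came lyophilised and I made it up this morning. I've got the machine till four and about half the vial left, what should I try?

I'd first suspect that NHS labelling hit a lysine in the binding site, then that 300 nM is too low, or your domain or ligand is inactive. Save your ligand wells for reuse.

1. Check the paper's Kd, boundaries, ligand isoform and buffer now. If it needs calcium, use HEPES saline with 2 mM calcium chloride, and add heparin if they did.

2. Bypass the biotin. Capture the ligand by a tag your receptor lacks, at 5 to 10 µg/ml, and dip into unlabelled receptor at 1 and 10 µM, with reference tips. This spares ligand and covers weak binding too.

3. If the ligand is untagged, capture unlabelled receptor by its tag and try one well at 1 to 3 µM, stock permitting.

If it's still blank, freeze the remaining ligand in aliquots to test against the whole ectodomain, ideally AviTagged.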